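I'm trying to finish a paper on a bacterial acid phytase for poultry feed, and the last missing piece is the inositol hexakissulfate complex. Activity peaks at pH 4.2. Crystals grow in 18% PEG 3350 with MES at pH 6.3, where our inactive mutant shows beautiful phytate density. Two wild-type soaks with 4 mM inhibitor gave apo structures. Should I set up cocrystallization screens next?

I would hold off, since cocrystallization cannot repair weak affinity. Your mutant shows that phytate binds at 6.3, but the sulfate analogue could be some hundredfold less potent there than in strong acid buffer near pH 3.

Check by titrating inhibitor against fixed phytate at pH values spanning 6.3 to 2.5. Assuming competition, Ki is IC50/(1 + [phytate]/Km), using each pH's own Km. Expect occupancy no better than about [inhibitor]/([inhibitor] + Ki).

Then take your existing crystals to the best pH they can bear. If that is 3.0, try 10–25 minutes at 16 °C in fresh 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, which approaches its solubility limit. Warm the 30 mM stock to 42 °C. Freeze from the same mixture with 22% PEG and 30% glycerol. Step the pH down if resolution deteriorates.

The recipe has a short track record, so adjust it to your titrations. Build the ligand only into complete omit density, guided by the axial group, and reexamine pH if nothing appears.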